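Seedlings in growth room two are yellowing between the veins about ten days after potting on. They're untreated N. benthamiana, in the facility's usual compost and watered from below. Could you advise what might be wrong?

My best bet is iron deficiency brought on by wet or alkaline compost. Freshly potted seedlings drink little, so bottom watering easily waterlogs them and impairs iron uptake.

Look at which leaves yellowed first. If it's the youngest, iron is likely. Tip out the trays after 20 to 30 minutes, let the pots lighten between waterings, and drench with chelated iron at the label rate. Check the pH of a slurry of one part compost to two parts distilled water, aiming for about 5.5 to 6.5. Above that, use Fe-EDDHA, and switch to rainwater or deionised water with feed if your tap water is hard.

If the oldest leaves went first, suspect magnesium and drench with Epsom salts at 1 to 2 g per litre. More even yellowing of the lower leaves suggests underfeeding, which a weekly half-strength balanced fertiliser should fix.

To confirm, give a few plants iron, a few magnesium and a few neither, then compare after a week. Judge by new growth and whether the yellowing spreads, as damaged leaves may not recover.

Should neither help, pot some into a different compost batch and move others to another room. Recovery after moving points to room two's conditions, so check for roughly 22 to 25 °C and 100 to 200 µmol/m²/s at leaf height.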